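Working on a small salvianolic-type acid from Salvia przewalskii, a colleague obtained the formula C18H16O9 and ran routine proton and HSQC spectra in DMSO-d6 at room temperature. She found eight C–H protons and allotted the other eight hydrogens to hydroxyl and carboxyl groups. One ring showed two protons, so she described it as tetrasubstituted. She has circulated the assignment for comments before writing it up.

Most people would first seek confirmation from a longer carbon acquisition, but that cannot prove a C–H group absent. Aromatic and oxymethine sites in such acids can broaden out of proton, carbon and HSQC spectra alike. Eight is therefore a minimum, and some of her supposed hydroxyl hydrogens may belong to carbon. She should mix a few microlitres of D2O into the sample and recount, watching for newly visible peaks. If gaps persist, she should collect HSQC and HMBC warm, starting around 328 K. The ring assignment should wait until then.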